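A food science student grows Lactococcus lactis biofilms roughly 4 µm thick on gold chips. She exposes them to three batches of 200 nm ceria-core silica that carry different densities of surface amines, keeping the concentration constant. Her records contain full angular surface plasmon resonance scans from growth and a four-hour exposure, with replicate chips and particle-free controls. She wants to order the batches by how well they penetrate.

Question 1. Which part of the scan should decide the order, and why?

She should use the reflectivity at the bottom of the plasmon dip. It rises when particles scatter or absorb light in the 300–400 nm next to the gold. The usual readout, resonance angle, responds in opposite directions to particle arrival and film loosening. It may decline for about eight hours regardless of penetration, which is twice her exposure time. The waveguide feature cannot be trusted either, since it may be weak at this thickness and disappear midway.

Question 2. How does she turn her scans into a ranking?

She keeps the original depth of every dip and fits each locally for minimum reflectivity R and angle θ. After confirming that both reached a plateau before injection at t₀, she calculates ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). She subtracts the control changes and graphs both over time. First place goes to the batch with the strongest, quickest lasting rise in ΔR, judged against variation among controls and replicates. She then graphs ΔR against Δθ. A path heading up and left is consistent with penetration, whereas a level path suggests little interaction.

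Question 3. What would make that ranking convincing?

She needs confocal images showing particle depth, because a film rearranged by particles can also give a shallower dip. She can fit a Fresnel model that separates basal from bulk biofilm and look for an increased basal imaginary refractive index, accepting that uneven films fit badly. A repeat lasting 24–48 hours would add support if θ eventually passed its pre-injection value. These checks matter because the supporting evidence covers little beyond one organism and particle type. She should not extend the comparison to smaller or plain silica particles, which might penetrate while leaving R flat.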